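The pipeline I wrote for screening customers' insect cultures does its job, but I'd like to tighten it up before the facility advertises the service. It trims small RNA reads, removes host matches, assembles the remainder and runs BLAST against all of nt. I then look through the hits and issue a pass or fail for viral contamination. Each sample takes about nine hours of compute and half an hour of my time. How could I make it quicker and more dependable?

Replace the full nt search, which is almost certainly your bottleneck. Search contigs against viral databases with BLASTn and DIAMOND, then check only candidates against nt to eliminate false hits. For dependability:

- Add PCR for common contaminants, since RNAi-deficient cells can give weak signals and densovirus-infected mosquito cells can yield no viral small RNAs, even in deep libraries. Test every mosquito culture for densovirus, using two viral amplicons and a host control.
- Map reads to viral references before host subtraction, which can discard real viral reads.
- Set thresholds for abundance and coverage breadth, and review only borderline calls.
- Include a positive and an extraction blank per batch, with unique dual indexes.
- Fix software and database versions, then validate on past samples and blinded dilutions to establish detection limits.

Report "detected", "not detected" or "undetermined", because "pass" promises more than this assay can show. A negative library alone is "undetermined; no viral small RNAs detected". Reserve "not detected" for viruses that test negative by controlled PCR or RT-PCR.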